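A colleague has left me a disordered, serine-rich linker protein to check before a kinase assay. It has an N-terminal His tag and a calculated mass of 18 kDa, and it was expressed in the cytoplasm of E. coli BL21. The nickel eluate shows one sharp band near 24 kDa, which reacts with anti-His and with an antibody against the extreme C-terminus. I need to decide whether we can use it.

A high band can conceal truncation when yeast secretes a protein, since O-mannose slows the fragments and even tagless ones may bind nickel. This protein was made in bacterial cytoplasm, so secretory glycosylation does not apply. Disordered proteins commonly run somewhat slowly because of their composition, and the blots already place both ends in the single band. I'll read it in the ordinary way as the intact linker, note the apparent mass of 24 kDa, measure the concentration and set up the kinase assay.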